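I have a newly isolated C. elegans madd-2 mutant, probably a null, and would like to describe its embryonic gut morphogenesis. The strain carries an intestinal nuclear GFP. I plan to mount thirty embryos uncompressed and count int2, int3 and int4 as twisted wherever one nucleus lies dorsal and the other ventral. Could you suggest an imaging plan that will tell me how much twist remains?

Cross in a membrane reporter first. In madd-2 embryos, a ring with defective rotation can still have dorsal and ventral nuclei. How often is unmeasured, but your count could make a severe phenotype look mild.

Image uncompressed mutants and stage-matched wild type at 393–441 minutes, allowing for muscle movements from about 409 minutes. With mCherry, budget one high-resolution confocal stack per embryo, because it takes strong illumination. In transverse projections, call a ring rotated when the originally right cell is roughly centred under the dorsal midline and the left cell over the ventral midline.

Record direction separately, using dimmer time-lapse imaging begun before rotation. Expect int2 to turn fully in roughly a third of madd-2 embryos, usually counterclockwise from the front, which is backwards.

Is this certain to work with your strain? No, so check that most controls complete all three rotations, that you can follow each cell throughout, and that wild-type int2 consistently turns clockwise. Once those checks pass, describe your allele by its cell boundaries and direction of turning.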